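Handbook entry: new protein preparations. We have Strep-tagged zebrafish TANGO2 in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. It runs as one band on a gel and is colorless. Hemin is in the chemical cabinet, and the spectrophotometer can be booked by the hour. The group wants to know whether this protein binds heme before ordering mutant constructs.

1. Mix 10 µM protein with 10 µM hemin, with and without 5 mM fresh dithiothreitol (DTT). Reductant can bring on an earlier, larger Soret peak.
2. Age protein-only and hemin-only controls in both buffers, because DTT itself alters heme.
3. Keep everything dark and scan hourly for six hours. Without reductant, the peak can take over four hours to appear, so quick scans mislead.
4. Subtract both blanked controls and follow 412 nm before titrating or reporting no binding. Evidence on timing is thin, so let your own plateau set the incubation.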